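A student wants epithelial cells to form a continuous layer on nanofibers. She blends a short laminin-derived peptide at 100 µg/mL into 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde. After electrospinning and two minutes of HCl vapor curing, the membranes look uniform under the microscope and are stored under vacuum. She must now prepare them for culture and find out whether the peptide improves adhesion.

**1. Which liquid should touch the membranes first, and why?**

She should use 1 M NaOH, which is corrosive, for 12 hours at room temperature. This retains the peptide without separate coupling. Curing alone leaves it free to escape, so starting with water or medium gives intact membranes that hold cells no better than plain PVA.

**2. What remains to be done before the cells go on?**

She washes with medium until the pH stays at its fresh value, mounts the membranes and gives them 12 hours of ultraviolet light. After 6 hours in medium at 37 °C, each well of an eight-well plate receives 30,000 to 100,000 cells in 500 µL.

**3. How can she tell whether the peptide helps?**

After a few hours, she shakes the plate at 50 rpm for 10 minutes to dislodge weakly held cells. She compares attached and floating counts with those from NaOH-treated, peptide-free membranes. Better adhesion would not establish covalent bonding or retention for weeks, both of which remain unproven. Fluorescent peptide would let her track retention.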